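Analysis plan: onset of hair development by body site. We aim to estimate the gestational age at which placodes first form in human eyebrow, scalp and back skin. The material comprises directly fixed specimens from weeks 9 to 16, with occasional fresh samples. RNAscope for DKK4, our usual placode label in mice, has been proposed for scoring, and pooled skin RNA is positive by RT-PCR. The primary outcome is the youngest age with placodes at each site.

A quick tally of DKK4-positive foci would classify skin that already has placodes as having none. This transcript is essentially invisible in native human fetal sections despite active WNT signalling, and RT-PCR can be positive on trace amounts.

Onset will therefore be scored from focal epidermal EDAR, confirmed by FGF20 or SHH on adjacent sections. We anticipate roughly week 10 for eyebrow, week 12 for scalp and weeks 13 to 14 for back.

DKK4 will be a secondary outcome, expected to be negative. Each staining run will include embryonic mouse skin with its own probe, and human explants cultured for about 20 hours with vehicle or with 250 ng/mL WNT3A and 500 ng/mL RSPO2. These should give strong, weak and clearly increased signal, respectively. Explants will not contribute to onset estimates, because culture alters expression.

Blank native placodes will be recorded as below detection only when stimulated explants stain. Otherwise, interpretation will await checks of the probe and stimulation. Prior evidence is sparse and leaves transient expression possible, so we will inspect every age.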